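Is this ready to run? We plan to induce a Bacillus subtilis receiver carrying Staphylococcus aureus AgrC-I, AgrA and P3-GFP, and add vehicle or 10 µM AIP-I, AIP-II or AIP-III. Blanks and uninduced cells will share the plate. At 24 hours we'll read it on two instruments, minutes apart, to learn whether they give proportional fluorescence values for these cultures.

You are using a receptor outside its own species, where ligands needn't keep their native effects. Here AIP-III, an inhibitor in group-I S. aureus, is likely to give about 70% of the cognate response, and nobody knows why. That would mislead anyone who classified the peptide from this plate or relied on it as a negative control.

Your conclusion, though, rests on comparing each well with itself. If AIP-III makes a well bright, both instruments are presented with the same bright well, and it becomes one more point on the plot. The blanks and uninduced cells cover the low end whatever the peptides do.

So yes, go ahead. Subtract each instrument's blank, plot one set of readings against the other, and look for a straight line through the origin. The AIP-III wells count wherever they land.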